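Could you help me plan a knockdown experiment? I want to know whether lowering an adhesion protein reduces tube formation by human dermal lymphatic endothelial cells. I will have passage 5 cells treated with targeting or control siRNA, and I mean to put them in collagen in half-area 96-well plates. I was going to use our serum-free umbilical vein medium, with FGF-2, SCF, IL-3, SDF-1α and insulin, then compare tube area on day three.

Change the medium first, because your controls must make tubes before you can detect a loss. In the vein-cell medium, even untreated lymphatic cells mostly form cords that look as though they are falling apart. Four drugs, supplied from the beginning, give open, branching tubes by day two or three.

On casting day, prepare Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and SCF, IL-3 and SDF-1α at 40 ng/mL each. Add forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Seed each group, plus untransfected cells, at 2 million/mL in 2.5 mg/mL collagen I. Wait 30 minutes and feed right away.

Refeed with the same complete mixture at 48 hours, then fix at 72. Use toluidine blue to measure tube area at fixed well coordinates, and check lumens in sister gels by CD31 staining and confocal sectioning.

Give every group all four drugs, and judge the knockdown against control siRNA in that medium.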